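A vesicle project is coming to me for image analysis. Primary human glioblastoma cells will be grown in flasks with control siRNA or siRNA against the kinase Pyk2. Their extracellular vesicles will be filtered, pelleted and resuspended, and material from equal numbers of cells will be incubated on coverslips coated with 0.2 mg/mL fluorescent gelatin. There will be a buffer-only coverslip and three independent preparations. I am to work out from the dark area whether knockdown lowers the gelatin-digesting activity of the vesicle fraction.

Pyk2 siRNA and this coating together give me a moment's pause. In some primary human glioblastoma lines, cells with that knockdown pull, fold and tear the gelatin they are growing on. A threshold counts the resulting gaps as digestion, which could conceal an inhibition.

But these cells will stay in their flasks. Only a filtered vesicle preparation reaches the coverslip, so there is no cell attached to the gelatin to drag it about. Whatever the reason knockdown cells tear a coating, they have to be on it to do so. The ordinary area measurement fits this job, and I will do it as follows.

First, I'll acquire all the coverslips from one preparation with the same objective, illumination and exposure, keeping the intact gelatin below saturation. Field positions will be chosen in advance, so that I'm not drawn towards impressive patches.

Second, I'll use the buffer-only coverslip to set a brightness cutoff below the normal range of intact gelatin. That same cutoff will apply to the control and knockdown samples in the batch.

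Third, I'll divide the area below the cutoff by the total imaged area in each field, average the fields for each coverslip, and subtract the buffer-only value. There are no nuclei to divide by. Loading material from equal numbers of cells already puts the samples on the same footing.

Fourth, I'll pair the knockdown value with the control from its own preparation. The three preparations are my replicates, and the fields are only subsamples. I'll plot all three pairs and give the mean difference with its confidence interval.

A lower value after knockdown will mean less gelatin-digesting activity in the vesicle fraction per producing cell, which is what I was asked about. I'll write the standard threshold macro and run it on the full images.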